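Dear student,

The accelerating rod is meant to measure a mouse's coordination, by how long the animal avoids falling. The clock keeps running, though, when a mouse stops walking and merely hangs on as the rod turns. A strain that hangs on well can pass for a nimble one.

Tests of attention have a similar weakness. They measure learning by the time people save when a distraction appears in its usual place. Those most troubled by distractions have the most time to save, and so look like gifted learners. Each test rewards a trait that it wasn't built for. Now to your project.

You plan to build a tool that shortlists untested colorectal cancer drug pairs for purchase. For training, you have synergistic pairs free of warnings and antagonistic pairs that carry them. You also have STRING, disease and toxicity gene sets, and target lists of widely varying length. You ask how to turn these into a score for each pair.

If you penalised short paths to toxicity genes, closeness would be your time on the rod, and a long or well-connected target list might act like grip or distractibility. That account hasn't been tested. Still, synergistic pairs without warnings do tend to lie closer to both kinds of gene, so if colorectal cancer follows suit, your tool could discard promising purchases.

Don't treat nearness as danger. Score what the targets preferentially reach: run a random walk with restart probability 0.5, keep non-target genes above the elbow, and calculate enrichment for each set. Within training folds, choose cutoffs by balanced accuracy, using only sets that differ in the expected direction, which heart and nerve toxicity may not. Let disease sets vote +1 above their cutoff and −1 below, and toxicity sets the opposite. Average within each category, then across the two, and shortlist positive scores. Check specificity before ordering, because about half of the adverse pairs, or more, may slip through.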